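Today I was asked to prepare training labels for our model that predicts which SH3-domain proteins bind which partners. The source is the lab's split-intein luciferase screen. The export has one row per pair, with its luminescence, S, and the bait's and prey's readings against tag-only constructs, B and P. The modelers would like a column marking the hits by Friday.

Whatever bias I leave in these labels, the model will learn. Thresholding S would teach it abundance. My instinct is to use S/(B × P), but that only works if tenfold more product brings tenfold more background. If it brings just fivefold, I halve the score with every decade and teach the model that poorly expressed proteins are sticky.

So first I need to find out whether the run included dozens of pairs presumed not to bind, from low to high B × P. If it didn't, I'll request a run with those, the candidates and the controls together. Candidates won't substitute, because many could be real.

Through those negatives I'll fit log S = α + β·log(B × P). Each row then gets its observed log S minus the line's prediction, and I'll mark hits above the negatives' 95th percentile.

I'll hold some negatives back to look for leftover drift, and flag rows beyond the range they cover. The remaining rows should be labeled "not detected," since this assay can miss many true binders.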